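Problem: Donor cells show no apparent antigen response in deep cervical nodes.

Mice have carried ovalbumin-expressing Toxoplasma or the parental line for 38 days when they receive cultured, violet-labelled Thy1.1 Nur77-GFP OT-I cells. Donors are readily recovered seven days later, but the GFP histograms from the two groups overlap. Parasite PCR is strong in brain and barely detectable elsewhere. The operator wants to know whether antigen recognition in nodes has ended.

The usual approach is to judge by GFP, but in expanded cells it can match across groups at day seven while dye dilution differs four- to sixfold. Evidence for this is limited to one model, so compare both readouts yourself.

Let division decide. Calculate the percentage of Thy1.1 donors whose violet signal matches unlabelled host CD8 cells. For each node type, subtract the parental mean from the ovalbumin mean. A reproducibly positive difference indicates antigen-dependent stimulation. Never substitute non-draining nodes as controls, because they can be equally positive despite minimal parasite DNA outside the brain.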